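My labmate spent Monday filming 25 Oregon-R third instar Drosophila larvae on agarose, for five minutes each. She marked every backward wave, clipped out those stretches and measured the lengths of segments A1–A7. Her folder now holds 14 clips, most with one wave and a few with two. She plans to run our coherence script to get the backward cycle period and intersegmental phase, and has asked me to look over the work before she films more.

The telling detail is that no clip exceeds two waves. That is normal for undisturbed larvae, but a lone wave has no repeat interval, and two give little basis for estimating frequency or coherence. More filming will mostly produce more scraps. Touching the head would supply only a momentary stimulus.

She should constrict the thorax with a dental floss filament that stays on throughout the recording. She can then expect 3–10 backward waves per bout.

1. Separate one filament from multistrand floss and tie an open overhand loop.
2. Rinse and blot a larva. Working under the dissecting scope, pass the loop over its head to a position ahead of the first abdominal denticle band.
3. Draw it in until the body is indented but uncut, and clip the tails. Snug it up if it slides or fails to provoke reversals. If peristalsis halts, tie a fresh larva less tightly.
4. Transfer the animal to a thin coat of 0.8% agarose and turn the dish over to see the bands.
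5. Give it 30 seconds to settle, then capture 1–2 minutes at 30 frames per second.
6. Retain straight bouts with three waves or more, watching closely for the lopsided contractions common in reverse.
7. Measure A1–A7 from band to band. Find the dominant frequency f in A7, giving a period of 1/f.
8. Calculate each segment's multitaper coherence with A7 at f and confirm significance. Convert unwrapped phase to time using delay = degrees/(360f).
9. Fit delay against segment number. The absolute slope is the intersegmental delay.

She should see an almost straight line, with about a tenth of a cycle per segment and a period near two seconds. The knot and tension are only suggestions, so she should first check how many practice animals respond. Her write-up should say "constriction-induced backward crawling" and make no claims about spontaneous speed, reversal frequency or thoracic motion.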